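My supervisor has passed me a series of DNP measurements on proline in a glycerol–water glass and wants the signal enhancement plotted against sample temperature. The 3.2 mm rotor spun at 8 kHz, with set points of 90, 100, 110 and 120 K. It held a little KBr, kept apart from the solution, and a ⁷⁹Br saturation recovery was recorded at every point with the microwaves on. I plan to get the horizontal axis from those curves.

Is there any reason to distrust T1 here? It becomes doubtful near room temperature, where it changes by only about 0.5% per kelvin and spinning can heat the sample past the calibrated range of roughly 20–296 K. There I would also measure the bromine shift and let a proton thermometer settle the scale.

These runs sit near 100 K, comfortably inside that range. T1 changes by over 2% per kelvin at that temperature, so a 2% fitting error costs only about 1 K. It is usually the better KBr thermometer in such cold, and methanol would be frozen anyway.

I'll go ahead as planned. I'll fit each recovery for T1 in seconds, then solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically for T in kelvin. Performance differs between labs, so I'll make the ordinary checks that our curves reach a plateau and leave no pattern in the residuals. Then I'll plot enhancement against those temperatures, carry the fit uncertainties into error bars, and name the thermometer in the caption.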